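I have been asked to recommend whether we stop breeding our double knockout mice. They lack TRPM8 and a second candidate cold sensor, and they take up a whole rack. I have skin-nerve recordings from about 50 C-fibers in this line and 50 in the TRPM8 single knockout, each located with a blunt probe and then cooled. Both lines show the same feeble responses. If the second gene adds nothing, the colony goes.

These files arose by cooling whatever the probe happened to find. Fifty such draws can miss a class making up 6% of fibers, even a touch-sensitive one, so vigorous responders could survive unnoticed in just one line. Before culling, I want a separate search of at least 100 filaments per line. With the bath at 33–35°C, we will pass ice just above the corium without contact, then give briskly firing spots controlled cooling. Responder percentages will still come only from the probed units. Any difference will rest on few fibers and need pharmacological confirmation.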